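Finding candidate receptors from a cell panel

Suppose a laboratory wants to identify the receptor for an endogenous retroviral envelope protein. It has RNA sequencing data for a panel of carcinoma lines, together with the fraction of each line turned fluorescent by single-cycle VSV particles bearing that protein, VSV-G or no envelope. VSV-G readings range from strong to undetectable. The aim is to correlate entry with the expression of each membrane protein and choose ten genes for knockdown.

The gene ranking inherits any error in the entry score. A ratio to VSV-G rises wherever VSV-G enters poorly, so it can favour genes associated with resistance to the control. Excluding control-negative lines also costs information, because some may admit the test envelope efficiently.

Build the score as follows.

1. Retain every line in which either envelope reproducibly exceeds dose-matched, envelope-free background. Test-envelope signal alone establishes that the core functions.
2. Try another broadly active envelope with a different receptor. Lines that nothing infects are unresolved and should stay out of the correlation.
3. Using equal cell numbers and unsaturated doses, convert each positive fraction p to m = −ln(1 − p). Calculate T = (m − m_background)/v, where v is stock volume.
4. Correlate expression with log10(T_line/T_reference), using the same stock on a fixed susceptible line. Treat undetected entry as an upper bound.

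Analyse VSV-G separately, since genes tracking both envelopes may affect the core. This score is an untested convention, so check that the shortlist holds at a second dose.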